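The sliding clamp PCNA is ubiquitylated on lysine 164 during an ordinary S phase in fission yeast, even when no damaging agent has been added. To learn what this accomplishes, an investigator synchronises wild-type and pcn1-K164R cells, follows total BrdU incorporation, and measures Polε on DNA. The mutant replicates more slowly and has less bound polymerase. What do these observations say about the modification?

Most people would first credit both defects to lost modification. However, deleting the ubiquitin ligase Rad18 barely slows bulk replication, and deleting either Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. Report K164R as probably a partly defective clamp.

Attribute to ubiquitylation only defects that rad18Δ shares with K164R and that are no worse in the double mutant. Study rad18Δ for the subtler consequences: lagging late regions, less loaded PCNA and more single-stranded gaps. Laboratories' findings differ, so check both deletions in your own background.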